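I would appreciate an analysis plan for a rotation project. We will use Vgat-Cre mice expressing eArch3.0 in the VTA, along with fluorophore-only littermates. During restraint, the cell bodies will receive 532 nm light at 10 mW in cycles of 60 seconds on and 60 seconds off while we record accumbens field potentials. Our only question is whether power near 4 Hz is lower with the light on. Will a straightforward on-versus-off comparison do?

During restraint, accumbens activity near 4 Hz depends on VTA GABA neurons, and inhibiting them lowers its power. Each of your cycles will therefore supply an illuminated stretch and a dark reference from the same mouse in the same state.

Trouble arises when an experiment needs that reduction to stay steady for many minutes. At 10 mW, eArch3.0's effect on the rhythm loses strength over a minute, whereas eNpHR3.0's carries on for 30 minutes. For uninterrupted inhibition throughout restraint, I would choose eNpHR3.0 and confirm sustained suppression with unit recordings.

Your light goes off after 60 seconds, though, and you ask only whether power drops. eArch3.0 lowers it on that schedule even with the decline within each period. Your conclusion does not require the last second to match the first.

Here is the plan:

1. Confirm the light output, and record the laser timing on the same clock as the field potentials.
2. Keep all analyzed cycles within restraint. In a familiar environment, inhibiting these cells does not reduce this signal.
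3. Reject movement artifacts by one rule for light and dark periods.
4. Choose a band around 4 Hz in advance, and calculate its power in every period with identical settings.
5. Average within each mouse and calculate 100 × (on power − off power) ÷ off power.
6. Test those changes against zero, and compare them with the changes in littermates given the same light. Your sample size is the number of mice.
7. Because these tools perform differently in different labs, plot the average cycle to check the response on your own rig.

Keep your eArch3.0 mice and run the on-versus-off comparison. If power falls more than it does in controls, conclude that inhibiting these neurons lowers the oscillation during restraint.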